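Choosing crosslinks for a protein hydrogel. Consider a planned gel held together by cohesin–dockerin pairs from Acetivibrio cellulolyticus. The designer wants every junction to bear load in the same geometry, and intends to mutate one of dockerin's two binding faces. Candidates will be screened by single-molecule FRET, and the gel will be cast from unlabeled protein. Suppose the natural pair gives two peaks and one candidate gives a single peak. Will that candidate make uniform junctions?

A FRET histogram is built from complexes that carry both dyes, with each orientation setting a different distance between them. Its peak areas therefore reflect the mutation and the labels acting together. A peak can vanish even when the mutation alone does rather little.

This occurs in the Ruminococcus champanellensis XMod-dockerin–cohesin complex. A C-terminal acceptor label disfavors mode A in the R191A/L195E mutant, which shows no FRET peak for that mode. In dye-free pulling, mode A makes up around two thirds of its complexes. Labeled wild type retains two peaks, so the usual control looks reassuring. The label need not account for the entire gap, because brief contacts in pulling may sample a different population from that in solution.

The size of any such bias in A. cellulolyticus is an open question. The following procedure is the place to begin.

1. Prepare the candidate both labeled and unlabeled, along with unlabeled wild type. The two forms of the candidate are the essential comparison.
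2. Give each partner a ddFLN4 marker domain, and tether the partners site-specifically to an atomic force microscope tip and a surface.
3. Match the casting buffer and binding time as closely as the instrument permits, and pull at 400 nm/s.
4. Retain only traces in which both markers unfold.
5. Establish that wild type gives distinguishable signatures for its two orientations. In R. champanellensis, mode A includes both high-force ruptures and low-force ruptures following XMod unfolding. A different pair needs its own assignment, or another dye-independent readout if its signatures overlap.
6. For each sample, divide the events in the targeted orientation by all retained events. A difference between the two candidate samples measures the label's effect within one assay.

Cast the gel with this candidate only if the targeted orientation is detected in wild type and absent from the unlabeled candidate.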